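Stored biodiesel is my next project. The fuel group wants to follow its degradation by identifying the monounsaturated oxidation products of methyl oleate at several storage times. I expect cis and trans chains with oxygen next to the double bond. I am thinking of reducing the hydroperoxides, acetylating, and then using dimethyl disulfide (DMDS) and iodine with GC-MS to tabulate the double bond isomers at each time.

That table would assume that each sulfur derivative marks one original double bond. Yet certain trans monounsaturated allylic acetates yield mostly a pair of mono(methylthio) thioethers after four days at room temperature, with no detectable bis adduct. One oxidation product could fill two rows. My cis chains might do likewise, though I can't assume the same proportions.

I can test my conditions on methyl 8-acetoxy elaidate, treating it for four days and running GC-MS without hydrolysis. A dominant bis adduct at mass 448 would support direct reading. Dominant thioethers at 342 or tris(methylthio) products at 436 would restrict me to naming the three-carbon allylic unit.

To get from that unit to the bond, I need the oxygen position. Hydrogenating separate material over Adams' catalyst in ethanol for 10 hours at room temperature, followed by hydrolysis, acetylation and methylation, gives keto and acetoxy chains that reveal it. The bond lies between the unit's two other carbons. I will draw two aliquots at every storage time, one for DMDS and one for hydrogenation.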